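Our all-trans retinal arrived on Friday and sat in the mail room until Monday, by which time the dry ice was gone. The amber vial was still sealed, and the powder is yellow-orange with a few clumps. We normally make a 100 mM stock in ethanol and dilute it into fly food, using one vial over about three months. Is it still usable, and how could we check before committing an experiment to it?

It is very likely fine. Retinal is mainly damaged by light and oxygen, and a sealed amber vial of solid should tolerate a weekend at room temperature. Yellow-orange is the normal colour, and a few clumps are no concern, whereas brown or gummy material would be. Put it at -20°C or below, and let it reach room temperature before opening to avoid condensation.

To check it, I would do the following:

1. Make your 100 mM stock (28.4 mg/ml in ethanol) under dim light. It should dissolve to a clear yellow-orange solution.

2. Dilute a sample 1:5,000 in ethanol, in two steps, and scan from 250 to 500 nm in a quartz cuvette. Expect a broad peak near 380 nm, with an absorbance of about 0.85 over 1 cm. A much weaker peak, or one shifted to shorter wavelengths, suggests degradation, although the spectrum won't reveal modest isomerisation.

3. Test it in flies, which is the deciding check. Keep a proven optogenetic genotype on your usual concentration, typically 0.2 to 0.4 mM, for three days in the dark. Compare 10 to 20 flies with siblings on ethanol-only food and, if any remains, your old batch. Include a light intensity near threshold, since bright light can hide lost potency.

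If the flies respond as usual, go ahead. If both batches perform poorly, check the light output and food preparation, adding retinal only once the food has cooled to about 50°C. If only the new batch is weak, replace it rather than raising the dose, and ask the supplier whether they will cover it.

Your handling over the next three months probably matters more than this weekend did. Split the stock into single-use, tightly capped, foil-wrapped aliquots and store them at -20°C, or preferably -80°C. Keep retinal food dark at 4°C and make it weekly. Save today's spectrum as a baseline in case responses fade later.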